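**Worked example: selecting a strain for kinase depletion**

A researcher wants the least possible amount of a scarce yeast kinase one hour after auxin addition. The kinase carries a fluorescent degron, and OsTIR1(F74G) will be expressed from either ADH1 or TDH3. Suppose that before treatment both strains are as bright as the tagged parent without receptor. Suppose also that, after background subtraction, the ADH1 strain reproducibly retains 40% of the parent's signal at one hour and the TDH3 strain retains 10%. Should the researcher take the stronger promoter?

The signal left after induction reflects both how much protein was present beforehand and what fraction was then removed. A strain without receptor provides the common reference that separates these two contributions.

This matters because stronger receptor expression often brings no benefit. For abundant, C-terminally tagged proteins in log-phase W303 yeast on glucose, receptor is already non-limiting with ADH1. TDH3 then depletes no better, can increase loss before induction, and leaves a larger fraction of some targets. In the present example, however, the two strains start at the full parental level and TDH3 finishes lower. The straightforward reading is correct, as the following steps show.

1. Put the readings on one scale. Subtract the background of untagged cells and divide by the corrected signal of the no-receptor parent. The supposed values are already in this form.

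2. Calculate basal loss as one minus the starting value. Both strains start at 1.0, so neither has lost detectable kinase, and either would provide a sound untreated control.

3. Compare the amounts remaining at the time the experiment requires. At one hour, TDH3 leaves 0.10 and ADH1 leaves 0.40. The stronger promoter therefore leaves a quarter as much kinase.

4. Calculate each strain's fractional drop as one minus its final value divided by its starting value. This gives 90% for TDH3 and 60% for ADH1. The lower endpoint comes with greater induced removal, which suggests that receptor was limiting for this target with ADH1.

The choice does not depend on settling the mechanism. A direct comparison showing less target at the required time, with acceptable basal loss, is all that is needed to justify the stronger promoter. The researcher should take the TDH3 strain and proceed with the one-hour experiment.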